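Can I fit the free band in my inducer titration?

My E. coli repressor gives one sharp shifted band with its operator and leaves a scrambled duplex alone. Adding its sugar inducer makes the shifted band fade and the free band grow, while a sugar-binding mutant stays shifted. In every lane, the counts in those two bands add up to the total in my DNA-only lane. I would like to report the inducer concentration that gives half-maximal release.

Yes, go ahead. Free probe misleads when protein drags DNA into aggregates and a ligand prevents that, so that signal returns from the wells or from material missing from the lane. Your two bands contain the entire input at every dose, which leaves no such pool. The DNA you gain is coming from the specific complex.

Plot the free fraction against inducer concentration, fit a dose-response curve with both plateaus, and report the midpoint with its uncertainty across replicates. State the protein and operator concentrations, since the midpoint depends on them.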